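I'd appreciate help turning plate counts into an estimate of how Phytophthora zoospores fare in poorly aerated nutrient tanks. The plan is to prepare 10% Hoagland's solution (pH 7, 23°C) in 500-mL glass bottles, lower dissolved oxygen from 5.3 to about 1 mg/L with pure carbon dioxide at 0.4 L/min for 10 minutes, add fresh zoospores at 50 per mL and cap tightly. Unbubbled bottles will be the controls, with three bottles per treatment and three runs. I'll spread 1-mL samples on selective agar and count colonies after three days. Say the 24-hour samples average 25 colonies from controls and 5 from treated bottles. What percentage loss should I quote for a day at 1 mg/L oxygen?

Going from 25 colonies to 5 gives me an 80% loss relative to controls, but I need to check what else the bubbling changes. Ten minutes at 0.4 L/min delivers 4 L of carbon dioxide, roughly 7 g, while 500 mL dissolves only about 0.8 g. Carbon dioxide enters on about the same timescale as oxygen leaves, so stripping four fifths of the oxygen should bring the solution much of the way to saturation, roughly 25 to 35 mM.

Against that, I have only about 0.1 mM phosphate in tenth-strength Hoagland's. The buffer would be overwhelmed, taking the pH from 7 to around 4, and the tight cap would hold it there. Wall-less zoospores would face both acidity and over a gram per liter of a gas that crosses membranes and acidifies cytoplasm. That is far more than I would expect in a stagnant tank, and could plausibly cause most or all of the loss.

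Would nitrogen bring a similar problem? It is inert, dissolves to under 1 mM and is already abundant in the controls, so I see no appreciable risk of harm from switching to it.

I would therefore quote no percentage for low oxygen from this design. The 80% describes reduced colony recovery under combined high carbon dioxide, acidity and low oxygen, and probably overstates the oxygen effect. I would repeat it with nitrogen to 1 mg/L and air-bubbled controls, checking pH and oxygen at the start and at 24 hours, then calculate the loss from those counts.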